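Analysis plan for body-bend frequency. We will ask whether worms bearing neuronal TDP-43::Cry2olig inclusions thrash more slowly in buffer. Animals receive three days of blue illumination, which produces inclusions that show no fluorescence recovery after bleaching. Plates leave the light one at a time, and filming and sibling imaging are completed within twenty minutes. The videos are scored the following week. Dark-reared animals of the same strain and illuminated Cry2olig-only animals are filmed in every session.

We will analyze these recordings as behavior with inclusions present. Loss of inclusions becomes a concern after long dark intervals, because even immobile ones can dissolve in roughly half a day. Here, filming ends within twenty minutes, so no decay series or rescheduling is needed. Blinded scorers will count bends per minute, and we will compare the illuminated fusion group with each control, using plates as replicates and sessions as blocks. Because persistence findings vary among laboratories, the analyst will check for inclusions in the sibling images already being collected.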